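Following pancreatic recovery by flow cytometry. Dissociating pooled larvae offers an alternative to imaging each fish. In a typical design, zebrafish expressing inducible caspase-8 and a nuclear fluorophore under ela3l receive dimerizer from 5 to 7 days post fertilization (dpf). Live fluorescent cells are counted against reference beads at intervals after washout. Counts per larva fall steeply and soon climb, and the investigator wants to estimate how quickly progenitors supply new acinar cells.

Crediting this climb to progenitors would also count the offspring of cells that escaped ablation. Acinar tissue still divides rapidly at 5–7 dpf, and several percent persists, probably because immature cells activate ela3l after washout.

Repeat with 5 µM AP20187 at 7–9 dpf, once developmental division has subsided. Two and four days after washout, compare counts with age-matched controls, giving EdU for the preceding 48 hours. Fluorescent cells, especially EdU-positive ones, should be almost absent; otherwise, try starting later. A delayed rise then suggests progenitors, although only lineage tracing can establish ancestry.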